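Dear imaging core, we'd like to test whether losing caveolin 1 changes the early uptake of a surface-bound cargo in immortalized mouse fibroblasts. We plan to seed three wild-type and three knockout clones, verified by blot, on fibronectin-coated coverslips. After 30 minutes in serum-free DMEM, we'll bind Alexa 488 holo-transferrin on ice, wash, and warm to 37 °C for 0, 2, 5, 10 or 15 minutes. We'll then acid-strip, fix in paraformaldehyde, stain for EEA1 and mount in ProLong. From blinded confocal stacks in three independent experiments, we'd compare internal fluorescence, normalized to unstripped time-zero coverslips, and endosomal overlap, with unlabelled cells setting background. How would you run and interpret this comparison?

Let's start with the transferrin at the cell surface. The serum-free incubation clears much of the unlabelled ligand, and binding on ice loads receptors while uptake is stalled. Knockout clones might carry different numbers of surface receptors, which would change raw uptake without changing its efficiency. Normalizing each clone to its own unstripped time-zero coverslips handles that.

On warming, bound transferrin can enter, stay outside or dissociate. Anything surviving the strip on the surface would masquerade as internal, but the stripped zero-minute sample measures that residue, and unlabelled cells account for autofluorescence. Once inside, transferrin loses its iron but stays on its receptor, so little should be degraded. Alexa 488 is largely insensitive to endosomal pH, and fixation removes the gradient anyway.

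The more important exit is recycling. By 10 to 15 minutes, some ligand will have returned to the surface and left, so a lower signal could mean either slower entry or faster return. The 2 and 5 minute samples largely separate these possibilities. Likewise, falling EEA1 overlap later on may simply reflect passage into recycling endosomes. Whole-cell stacks keep that material in our total, even if the knockout changes cell shape.

We might also worry that transferrin enters through clathrin-coated pits rather than caveolae. However, the question is whether caveolin 1 loss changes uptake of a bound cargo, and indirect effects through membrane tension, lipids or adhesion are legitimate answers. Three clones per genotype reduce the risk of mistaking a clonal quirk for such an effect.

I would go ahead as planned, and I am fairly confident the comparison will be interpretable. We would read a consistent difference at 2 to 5 minutes as probably altered transferrin internalization, and a difference appearing only later as possibly altered sorting or recycling. Neither would show that caveolae themselves carry the cargo.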